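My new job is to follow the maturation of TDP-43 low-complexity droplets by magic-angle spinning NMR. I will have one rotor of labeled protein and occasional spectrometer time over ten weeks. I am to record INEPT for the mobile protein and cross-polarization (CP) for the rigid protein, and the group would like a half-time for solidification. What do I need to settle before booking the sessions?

I am tempted to fit one rate, with INEPT falling as CP climbs. But in droplets of a FUS fragment, INEPT gets sharper and stronger over weeks, and can keep growing once CP has flattened. A shared rate would misdescribe that. Not every lab sees the same thing, and TDP-43 is another protein, so I need to find out what mine does.

Above all, each signal gets its own curve. I will leave starting CP free, since solid can appear within hours of packing, and I won't extend early slopes.

That means repeated measurements through 48 hours, then sessions near five and ten weeks, with unchanged settings, an intensity reference and a rotor weighing. I need integrals, because narrowing alone raises heights. I will allow roughly 10% session error for CP and measure it for INEPT.

If INEPT grows beyond that error, I will finish the series and look for fragments by running the rotor contents beside starting material on a peptide-resolving gel. So I will freeze an aliquot on packing day, and quote any half-time for CP alone.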